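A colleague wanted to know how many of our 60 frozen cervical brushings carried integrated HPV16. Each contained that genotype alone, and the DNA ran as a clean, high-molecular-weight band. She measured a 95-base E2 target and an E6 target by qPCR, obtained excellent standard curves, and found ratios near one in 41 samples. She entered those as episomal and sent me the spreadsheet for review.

Those 41 entries should read "no E2 disruption detected." A target loses signal only when a break or deletion interrupts it, so a circle opened in E1, L2 or L1 can give a perfectly normal ratio. Expect E2 alone to miss about a quarter of integrations. A few more short targets would still leave most of the region unwatched.

I recommend covering E1 through L1 with five genotype-specific hydrolysis-probe amplicons of 1–2 kb, spanning E1, E2, E4/E5, L2 and L1 with minimal gaps. Use an E6/E7 reference of similar length, so that fragmentation does not imitate integration. Run each separately with its own standard curve, lengthen extension and verify efficiency.

Divide each tile's copies by the reference copies and keep the smallest ratio. Provisionally, above 0.9 is presumed episomal, 0.1–0.9 is mixed, and below 0.1 is integrated. Lower the upper cutoff if intact controls fall beneath it. This should recover most missed integrations with few false calls, although abundant episomes can still mask integrants. Confirm a subset by junction sequencing.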